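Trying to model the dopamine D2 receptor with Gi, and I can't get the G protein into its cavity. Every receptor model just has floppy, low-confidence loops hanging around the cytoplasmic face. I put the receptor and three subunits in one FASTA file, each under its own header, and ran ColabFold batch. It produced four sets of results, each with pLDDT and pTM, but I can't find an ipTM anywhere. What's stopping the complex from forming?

ColabFold treated your four FASTA entries as four separate jobs, so the receptor never met the G protein. That also explains the missing ipTM, which is only reported for complexes.

Put all four sequences under a single header, joined by colons, in the form RECEPTOR:ALPHA:BETA:GAMMA. Then run it into a fresh output folder:

`colabfold_batch --model-type alphafold2_multimer_v3 d2_gi.fasta d2_gi_out`

You should get one set of ranked models, each with four chains and an ipTM. A few things will help with that run:

- The floppy loops are expected, because D2's long third intracellular loop is largely disordered. You can replace its middle with a short flexible linker, keeping about 20 residues at each end so that the TM5 and TM6 contacts with Gi survive.
- The full complex is about 1,200 residues. If GPU memory runs out, trim that loop and the receptor's N terminus, then fall back on the receptor with Gαi alone.
- Look for the C-terminal α5 helix of Gαi in the cavity, with TM6 swung outward. Check for low PAE between receptor and Gα, since the G protein's own interfaces can lift the overall ipTM.

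If Gi still doesn't dock, add `--templates --num-seeds 5`. The experimental D2 complexes with Gi, PDB 6VMS and 7JVR, make good comparisons and may already give you what you need.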